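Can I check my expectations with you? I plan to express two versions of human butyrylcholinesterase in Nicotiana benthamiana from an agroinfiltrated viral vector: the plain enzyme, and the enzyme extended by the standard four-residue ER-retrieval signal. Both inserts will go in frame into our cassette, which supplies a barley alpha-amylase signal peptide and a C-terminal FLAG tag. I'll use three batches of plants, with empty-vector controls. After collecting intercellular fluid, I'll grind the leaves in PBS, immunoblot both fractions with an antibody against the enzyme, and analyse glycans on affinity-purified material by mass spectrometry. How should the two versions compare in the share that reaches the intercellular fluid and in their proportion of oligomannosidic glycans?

As designed, I'd expect the two versions to look much the same, with a similar share in the intercellular fluid and a similar proportion of oligomannosidic glycans. The retrieval signal is unlikely to work in this cassette.

The reason is where the FLAG tag ends up. A small, hydrophilic tag wouldn't normally worry me much for folding, and both versions carry it. But if each insert runs in frame into a C-terminal FLAG, your second protein ends in KDEL followed by DYKDDDDK. The retrieval receptor recognises KDEL at the extreme C terminus, including the free carboxyl group of the leucine. With eight more residues after it, that motif is just an internal sequence, and the same would apply to HDEL.

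Both proteins will therefore enter the ER through the barley signal peptide and travel onwards as the plain enzyme does. Whatever passes through the Golgi should carry mostly complex plant glycans, typically with xylose and core fucose. You may still find plenty of enzyme in the ground leaf, and some oligomannosidic glycans, because fluid collection is incomplete and a strongly expressed protein can be slow to leave the ER. That would affect both versions about equally. Three batches and empty-vector controls wouldn't expose the problem, so you could wrongly conclude that this enzyme escapes ER retrieval.

I'd rebuild the second construct as enzyme–FLAG–KDEL followed immediately by a stop codon, keeping enzyme–FLAG as the comparator. If you purify through the tag, use an antibody such as M2 that recognises internal FLAG. With that arrangement, the KDEL version should show a much smaller share in the intercellular fluid and a clearly higher proportion of oligomannosidic glycans, though some may still escape at high expression.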